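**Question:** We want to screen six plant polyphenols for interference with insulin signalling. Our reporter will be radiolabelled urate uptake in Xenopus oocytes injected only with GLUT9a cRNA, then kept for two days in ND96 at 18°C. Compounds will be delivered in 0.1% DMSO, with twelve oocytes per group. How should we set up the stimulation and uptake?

**Best answer:** Your screen borrows a signalling pathway from the host cell. How strongly such a pathway responds can depend on the bath, and a solution designed to keep cells healthy may leave it barely responsive.

Here you depend on the oocyte's own insulin receptor, and the 2 mM K⁺ in ND96 happens to be enough to hide a severalfold stimulation of GLUT9a, probably by restraining signalling. If you carry the storage medium into the assay, you will have almost nothing to inhibit, and active compounds will look inert.

Keep ND96 for expression, but treat and assay in K⁺-free medium: 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Rinse the oocytes, pretreat with insulin for 30 minutes, and allow 60 minutes of uptake at 25°C, checking linearity. Choose a dose by titrating from 50 nM to 1 μM, and use 50 μM LY294002 as your reference blocker. Both K⁺ removal and inhibitors can move the baseline, so test every compound without insulin too, subtract water-injected backgrounds, and score the absolute insulin increment alongside the fold change.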